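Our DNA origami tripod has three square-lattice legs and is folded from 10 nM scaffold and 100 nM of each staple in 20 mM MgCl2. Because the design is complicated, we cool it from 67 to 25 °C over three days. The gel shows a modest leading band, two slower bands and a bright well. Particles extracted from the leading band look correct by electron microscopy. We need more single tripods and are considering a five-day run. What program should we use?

The telling detail is that correct monomers sit beneath a ladder of slower material. The tripod can fold, and finished copies are probably associating while warm. Five days would give them longer to do so. Even complex origami can fold in 1–4 hours within a narrow window, sometimes above 60 °C.

You can locate that window because scattered intensity scales roughly as the sum of N × M², where N is number concentration and M is particle mass. Small free staples contribute little. Binding them roughly doubles each scaffold's mass, which would ideally quadruple its signal, although particle size and background reduce the rise. Intensity therefore climbs during folding and levels off afterwards.

1. Put your ordinary mixture in a temperature-controlled fluorometer. Set excitation and detection to about 350 nm, correcting any monochromator offset.
2. Denature at 65–67 °C. Early high readings may be bubbles.
3. Cool in 1 °C steps, recording for about 30 minutes each, and mark the steps with large rises. Heating would place the window too high, and fast cooling too low.
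4. Give each marked step time to plateau: 10–30 minutes if fast, or about an hour if still climbing.
5. Program 15 minutes at 67 °C, then those steps, then quick cooling to 4 °C. Removing the slow tail matters most.

Without an instrument, try 67 °C for 15 minutes and 65 to 58 °C at 30 minutes per degree, then chill. This suits similar square-lattice designs but misses any that fold lower.

Since aggregates also scatter, compare the leading band, slower bands and wells on a gel, and image extracted monomers. Incomplete folding means revisiting the window and dwells. Persistent multimers mean cutting warm time below the window. The evidence is qualitative and covers few designs, so run your old product alongside.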